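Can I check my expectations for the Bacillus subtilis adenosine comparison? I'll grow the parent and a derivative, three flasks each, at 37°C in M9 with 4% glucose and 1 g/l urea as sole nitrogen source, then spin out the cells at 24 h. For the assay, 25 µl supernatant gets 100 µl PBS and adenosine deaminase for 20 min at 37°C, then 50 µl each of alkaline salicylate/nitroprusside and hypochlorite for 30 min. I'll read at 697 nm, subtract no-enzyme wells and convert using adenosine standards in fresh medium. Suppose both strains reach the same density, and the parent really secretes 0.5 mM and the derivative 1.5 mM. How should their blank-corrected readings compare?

The derivative should read about three times the parent, since each adenosine releases one ammonia. Spent broth could upset that if its metabolites inhibited the deaminase or suppressed the colour, which standards in fresh medium would miss. But the main products here, such as acetate, acetoin and butanediol, aren't potent interferents. The sample is also diluted fivefold into buffer for the enzyme step and about ninefold for colour development. With the same medium and density, any modest effect should scale both strains alike, and your no-enzyme wells subtract ammonium released from urea. So the threefold expectation holds, with corrected readings corresponding to roughly 0.5 and 1.5 mM.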